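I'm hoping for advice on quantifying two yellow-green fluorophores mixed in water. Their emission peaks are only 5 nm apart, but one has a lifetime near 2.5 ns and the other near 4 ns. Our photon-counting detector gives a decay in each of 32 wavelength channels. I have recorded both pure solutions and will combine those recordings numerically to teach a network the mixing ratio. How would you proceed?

Spectral differences raise or lower entire decays, making them easier to learn than lifetimes, yet real mixtures may not reproduce differences as small as yours. A single scale factor preserves that unreliable cue, inviting large biases that synthetic validation misses.

Combine your concentration-corrected references first. Drop a fixed set of dim channels, then divide each remaining decay by its own maximum. Give measured mixtures the same treatment. Evidence for this remains slim, so compare it with single-factor scaling on real solutions of known ratio.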